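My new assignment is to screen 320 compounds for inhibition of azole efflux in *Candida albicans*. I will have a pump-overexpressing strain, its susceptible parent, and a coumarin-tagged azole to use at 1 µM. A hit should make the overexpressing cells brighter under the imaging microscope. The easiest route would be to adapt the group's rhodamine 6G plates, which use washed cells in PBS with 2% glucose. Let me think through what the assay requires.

A blocked pump should, at best, make these cells look like the parent, and in PBS with glucose the parent itself stays dark with this probe at 1 µM. I could miss every real inhibitor. Rhodamine tells such strains apart in that buffer, but for the azole I need YPAD, in which susceptible cells label and high-efflux cells do not.

I will dilute overnight cultures 1:50 in YPAD, give them two hours of shaking at 30 °C, and then add compounds and probe. Loading will last two hours, staggered so that no plate overruns. PBS comes in only for the final washes and imaging.

Each plate needs the parent and the overexpressor with solvent plus probe, along with unstained cells. I will first confirm that my particular pair separates, and reject any plate whose parent is unlabeled. Compound-only wells will catch fluorescent library members.

Brighter cells need not be more susceptible, so hits will go on to azole minimum inhibitory concentration measurements with and without compound. I am setting up the screen in YPAD.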